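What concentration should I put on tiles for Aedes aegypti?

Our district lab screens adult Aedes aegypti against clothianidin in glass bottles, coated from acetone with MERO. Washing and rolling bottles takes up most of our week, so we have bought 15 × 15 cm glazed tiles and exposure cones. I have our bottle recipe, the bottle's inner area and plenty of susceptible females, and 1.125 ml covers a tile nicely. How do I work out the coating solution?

Best answer: Most people would match the bottle's dose per square metre. That works roughly for insecticides in plain acetone, but those needing MERO can be about 10 to 200 times less potent on tiles, so susceptible mosquitoes would look resistant.

Settle the MERO first, because clothianidin depends on it far more on tiles than in bottles. Start at 2000 ppm, and use MERO-only tiles to confirm that your Aedes tolerate it.

In that diluent, make eight fivefold dilutions starting at 10 mg/ml. With your volume and area, mg/m² equals 50 times mg/ml, so these span 500 to about 0.006 mg/m². Dry for an hour, expose susceptible females for 30 minutes and score at 24 hours. Add doses around the transition, and check that mortality plateaus near 100% on independently coated batches.

Twice the LC99.9, divided by 50, is your provisional coating concentration. Keep MERO, volume and timings fixed, and run susceptible controls with field samples. The evidence is thin and comes from Anopheles, so keep bottles alongside and use them for formal reports.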